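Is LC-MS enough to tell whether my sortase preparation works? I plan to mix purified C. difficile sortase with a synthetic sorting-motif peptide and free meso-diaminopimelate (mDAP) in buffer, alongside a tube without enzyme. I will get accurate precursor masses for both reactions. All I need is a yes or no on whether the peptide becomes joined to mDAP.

Calculate the expected product mass and extract its ion chromatogram from both runs. Take your peptide as far as the sorting-motif threonine, as the free acid with any label it retains, and add 172.085 Da for mDAP. Convert that to m/z for the charge states you expect.

Also extract the starting peptide and the hydrolysis product, which ends at the same threonine with nothing added. Disappearance of substrate alone would not show joining, because water can take the place of mDAP.

Precursor mass does fall short for some anchors taken from cells. When the catalytic domain of the endolysin CD27L releases protein from intact C. difficile, the attached stems lack L-Ala and begin at D-Glu. The main one has the same formula as an untrimmed tripeptide, so fragments are needed to establish its order.

Your acceptor, though, is a single free amino acid that you add yourself. There is no stem to trim or put in order. Go ahead with ordinary LC-MS, and answer yes if the expected product appears with enzyme and is absent from the control.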